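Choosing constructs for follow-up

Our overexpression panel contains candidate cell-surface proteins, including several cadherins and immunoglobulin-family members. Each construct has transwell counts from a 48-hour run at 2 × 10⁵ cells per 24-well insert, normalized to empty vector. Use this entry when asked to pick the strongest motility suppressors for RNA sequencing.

Sticky cells can retain each other on crowded membranes, making a motility promoter resemble a suppressor.

1. Retest candidates and vector at about 2 × 10⁴ cells per insert to limit contact.
2. Fix at the earliest countable time, trying 4, 8 and 16 hours, before cells cluster or double.
3. For slow lines, count whole membranes and add inserts, because heavier seeding restores crowding.
4. Run 2 × 10⁵ for matching times, because only some lines are affected.
5. Rank by sparse construct-to-vector ratios, which better reflect individual motility, and report dense ratios separately.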